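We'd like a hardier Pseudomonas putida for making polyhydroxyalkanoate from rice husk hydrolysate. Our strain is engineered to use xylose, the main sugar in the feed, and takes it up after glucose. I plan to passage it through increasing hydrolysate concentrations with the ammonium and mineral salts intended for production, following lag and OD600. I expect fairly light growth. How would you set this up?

First grow the parent in the strongest hydrolysate it tolerates, with salts or with yeast extract, and measure xylose at transfer time. Engineered yeast evolved in sulfite liquor on cheap nutrients can gain tolerance yet leave its xylose, whereas some lines evolved densely with extract consume it. Your bacterium might behave similarly.

Keep the salts if xylose disappears and keeps disappearing as concentration rises. Otherwise, add several lines with 10 g/L extract, transferred dense, taking the yeast target of about OD600 20 as a provisional guide. Pick your winner by xylose consumption in hydrolysate with production salts and pH.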